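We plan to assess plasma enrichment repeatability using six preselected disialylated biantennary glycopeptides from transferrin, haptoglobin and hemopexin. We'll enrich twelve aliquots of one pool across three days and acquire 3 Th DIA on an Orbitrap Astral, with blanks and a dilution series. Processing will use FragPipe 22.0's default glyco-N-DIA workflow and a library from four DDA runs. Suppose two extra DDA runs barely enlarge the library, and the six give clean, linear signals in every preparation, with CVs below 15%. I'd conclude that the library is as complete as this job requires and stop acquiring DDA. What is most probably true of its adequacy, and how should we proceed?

The library has to support measurement of six named glycopeptides, so its adequacy depends on those six. A plateau after two extra DDA runs is weak evidence of overall completeness, since repeated runs favour the same abundant precursors and the same search settings exclude the same glycans. Missing rare glycoforms, however, would not affect this repeatability estimate.

Could the default workflow handle these targets poorly? Sialylated glycopeptides fragment readily, and their shared oxonium ions offer little specificity. Yet disialylated biantennary structures are major glycoforms of these abundant proteins, and all six give clean signals in every preparation. Any search or library restriction that excluded them would already be apparent.

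Interference is another possibility, because related glycoforms share peptide and core fragments. The 3 Th windows separate most different compositions, while clean peaks and the expected dominance of these forms make a large contribution from a neighbour unlikely. Saturation could produce deceptively low CVs, but the linear dilution response argues against it, and the blanks cover carryover. Variable sialic acid loss during preparation would contribute to the very variation being measured, and more DDA would not correct it. Consistent losses would affect recovery, which is a separate claim from repeatability.

The library is very probably adequate for this job, even though it almost certainly omits much of the plasma glycoproteome. Stop acquiring DDA and proceed as planned, processing all twelve preparations with the same library and reporting within-day and between-day CVs for the six targets.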